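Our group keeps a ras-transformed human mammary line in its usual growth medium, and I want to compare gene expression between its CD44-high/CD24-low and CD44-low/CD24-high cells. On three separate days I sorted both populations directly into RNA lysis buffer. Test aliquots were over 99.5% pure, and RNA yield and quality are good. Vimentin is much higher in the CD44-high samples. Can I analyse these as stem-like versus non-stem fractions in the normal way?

Best answer: Yes, you can. The time to doubt a sorted fraction's label is when the cells have been grown between sorting and measurement. In particular, stem-like cells left attached in serum-free mammosphere medium can yield CD44-low/CD24-high offspring inside a fortnight, while their non-stem counterparts die off. People who need more cells can usually start with adherent culture in a complete 10% serum medium to avoid this. That behaviour is not consistent across labs, so test it on your line if you ever add an expansion step.

You collected into lysis buffer, which gave the cells no opportunity to divide, change state or be selected by a new medium. The purity measured at the sorter describes the material you extracted.

Proceed with your standard expression analysis. Normalise as usual, pair the two fractions from each sorting day, and treat the three days as your replicates. Higher vimentin fits the mesenchymal character of CD44-high/CD24-low cells. Include the gates and purity plots in your report so that readers can see how the groups were defined.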